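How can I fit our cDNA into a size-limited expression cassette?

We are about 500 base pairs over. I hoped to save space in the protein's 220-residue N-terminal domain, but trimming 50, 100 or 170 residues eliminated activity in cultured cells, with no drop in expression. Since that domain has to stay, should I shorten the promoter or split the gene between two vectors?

Best answer: Try dropping all 220 residues before redesigning anything. That saves 660 base pairs, and you haven't yet shown that the domain has to stay. Each trim left a stump, which can inactivate a well-expressed protein, so a clean removal may work where smaller ones failed.

Clone a few versions beginning in the following linker and assay them beside full-length and empty cassettes. If enough activity returns, your insert fits, although you must recheck it in the intended tissue. If they all express but stay inactive, revisit your other options.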